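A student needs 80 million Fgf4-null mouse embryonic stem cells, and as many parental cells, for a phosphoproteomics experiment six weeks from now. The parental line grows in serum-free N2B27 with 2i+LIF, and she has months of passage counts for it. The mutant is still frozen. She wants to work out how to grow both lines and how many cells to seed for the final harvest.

**1. What is the usual plan, and why can it fail?**

Most people would copy the parental medium and schedule, since 2i already inhibits MEK downstream of FGF4. Yet Fgf4-null cells can proliferate far more slowly during prolonged serum-free 2i+LIF culture, leaving the harvest badly short. The cause is unknown.

**2. How should she grow them?**

From thawing, she should keep the mutant on fibronectin with 10% fetal bovine serum added to 2i+LIF (1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF). She must remove serum at least one day before the experiment, because its signals could obscure the cells' own. Parental stocks can stay serum-free, although a control with matching serum history makes a closer comparison.

**3. How many should she seed?**

She should calculate F, cells harvested divided by cells seeded, from recent mutant passages. With k passages left, she needs at least 80 million/F^k. The slowdown rests on one laboratory's experience in one background, so she should track cumulative doublings in both lines for all six weeks.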